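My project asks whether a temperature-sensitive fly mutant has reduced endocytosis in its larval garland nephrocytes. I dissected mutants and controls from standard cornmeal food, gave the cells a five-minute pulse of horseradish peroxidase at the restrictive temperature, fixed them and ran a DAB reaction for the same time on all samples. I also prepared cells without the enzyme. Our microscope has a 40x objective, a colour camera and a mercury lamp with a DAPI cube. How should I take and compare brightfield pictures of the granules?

Ordinary brightfield photography is right for these slides. A preliminary UV exposure is useful when nephrocytes contain silver from feeding, because those inclusions can stay yellowish until light turns them brown. Your tracer is peroxidase, and its DAB product is already a stable brown deposit. There is no silver to develop, so you can leave the mercury lamp off.

1. Code the slides so that you photograph and score them without knowing the genotype.
2. Set up Köhler illumination with the 40x objective, let the transmitted light stabilise and set the white balance on a clear area.
3. Choose an exposure on a stained control that keeps the background just below saturation. Hold the exposure, gain, lamp brightness and condenser aperture constant, and switch off automatic adjustments.
4. Record an empty field for correcting uneven illumination.
5. Photograph the cells that received no enzyme. They show how much colour comes from endogenous activity or nonspecific deposition.
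6. Select experimental cells by their outlines and intact shape, including unstained ones, so that you do not favour strong uptake.
7. Take several focal planes through each cluster at constant spacing, and merge them by focus stacking.
8. Set one detection threshold using the stained controls and the no-enzyme cells. Apply it to all images, and measure granule number or stained area per cell. Score staining at the cell rim separately, because tracer can remain in the surface channels without being internalised.
9. Average the cells from each larva, then compare genotypes using those averages.

Fewer internal granules in the mutant would support reduced endocytosis. Be cautious about converting darkness into an amount of tracer, since the DAB reaction can saturate. Repeating the pulse at the permissive temperature will show whether the defect depends on temperature as expected.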